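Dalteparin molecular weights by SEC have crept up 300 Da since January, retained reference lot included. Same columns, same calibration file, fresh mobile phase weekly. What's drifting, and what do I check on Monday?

Most likely the columns have aged away from the stored calibration. With the reference lot moving too, this is measurement drift, and slightly earlier elution reads as higher mass.

On Monday, overlay January's reference chromatogram with a new one, using identical integration settings, and check flow by weighing the eluent. If all peaks, including the salt peak, are early by the same percentage, suspect flow. With correct flow, shifted peaks and poorer plate counts suggest the columns. Also check temperature and mobile phase conductivity, since lower ionic strength makes dalteparin elute earlier.

Correct any fault, recalibrate with fresh calibrant, and rerun the reference. If it recovers, calibrate with every sequence and review results since January. If it stays high or system suitability fails, replace the guard, then the columns.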